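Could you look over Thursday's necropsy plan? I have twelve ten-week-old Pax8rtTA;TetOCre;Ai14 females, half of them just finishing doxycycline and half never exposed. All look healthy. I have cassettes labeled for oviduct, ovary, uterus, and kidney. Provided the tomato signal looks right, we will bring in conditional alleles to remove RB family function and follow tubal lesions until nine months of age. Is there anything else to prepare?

What stands out is RB family loss paired with this particular driver, so add twelve thymus cassettes. Even with spotless control oviducts, thymic epithelium can recombine unprompted, and your future mice could die of thymic overgrowth long before nine months. The unexposed females matter most, because they reveal drug-independent activity. Stain sections for EpCAM and calculate what percentage of positive cells also express tomato. Good health in reporter mice predicts little. If tomato is present, first follow a few mutants with and without induction, tracking respiration and comparing thymic weight and histology with littermates lacking Cre.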